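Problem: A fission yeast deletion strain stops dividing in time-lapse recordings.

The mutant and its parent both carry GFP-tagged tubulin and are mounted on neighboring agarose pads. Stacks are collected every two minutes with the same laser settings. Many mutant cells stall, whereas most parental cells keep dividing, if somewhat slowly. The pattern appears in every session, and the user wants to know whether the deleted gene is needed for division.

Such recordings arise either when a deletion blocks division or when it leaves cells vulnerable to imaging. Equal laser settings cannot distinguish these causes, and both repeat reliably. A slow parent strain is an added warning.

Prepare filmed and unfilmed pads of each tagged strain from the same cultures, at matching temperatures. After a fixed interval, count the fraction of single cells that have formed microcolonies. Subtract mutant from parent within each condition. Assign to the deletion alone only the shortfall found on unfilmed pads. Until then, describe the stall as occurring under imaging.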